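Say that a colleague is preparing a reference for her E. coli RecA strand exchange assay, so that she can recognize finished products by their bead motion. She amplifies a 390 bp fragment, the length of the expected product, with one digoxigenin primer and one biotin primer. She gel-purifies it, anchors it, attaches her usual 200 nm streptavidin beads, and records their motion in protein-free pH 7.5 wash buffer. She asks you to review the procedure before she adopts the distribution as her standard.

Her procedure is sound. Blunt ends cause trouble when a short anchored duplex is the target that a RecA filament must pair with. Such targets capture beads poorly, and in that role they are usually better replaced by DNA with a single-stranded tail at each end.

This fragment already carries both labels, so its tethers form through antibody and streptavidin binding alone. No filament has to invade it. Its job is to move like the finished product, which is a full-length duplex, and a blunt PCR fragment of that length does so. Leaving single-stranded stretches in it would make it a worse likeness.

She has also matched the things that matter for a motion reference, namely the length, the attachments, the beads and the buffer in which products will be scored. She should analyze it in the normal way, correcting drift, keeping symmetric single tethers, and using the same exposure and averaging window as in her assay. She can then adopt that distribution as her full-duplex standard.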